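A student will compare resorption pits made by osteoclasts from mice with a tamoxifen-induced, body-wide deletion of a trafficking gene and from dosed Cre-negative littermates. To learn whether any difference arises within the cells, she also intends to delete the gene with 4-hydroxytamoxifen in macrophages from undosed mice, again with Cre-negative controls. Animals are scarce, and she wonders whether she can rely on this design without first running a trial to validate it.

**1. Can she go ahead without a separate trial?**

Yes. Deletion in cultured macrophages is a workable procedure, and the comparison carries its own controls and assumes nothing about her gene. Knockout marrow alone would fall short, since it can show a phenotype that deletion in macrophages does not reproduce.

**2. How should she run the culture arm?**

She grows marrow for three days in 30 ng/mL M-CSF, which stays in throughout, and replates it for another three. Each preparation then gets three days of 300 nM 4-hydroxytamoxifen or vehicle, followed by three in fresh medium. After confirming deletion by immunoblot or genomic qPCR, she seeds equal numbers on hydroxyapatite with 50 ng/mL RANKL, keeps M-CSF-only wells, feeds every three days and reads resorption on day seven.

**3. What will the outcomes mean?**

If only deletion in the animal alters resorption, she reports no detectable role from macrophages onward and turns to mixed marrow chimeras. If both routes alter it alike, she reports support for an intrinsic role.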